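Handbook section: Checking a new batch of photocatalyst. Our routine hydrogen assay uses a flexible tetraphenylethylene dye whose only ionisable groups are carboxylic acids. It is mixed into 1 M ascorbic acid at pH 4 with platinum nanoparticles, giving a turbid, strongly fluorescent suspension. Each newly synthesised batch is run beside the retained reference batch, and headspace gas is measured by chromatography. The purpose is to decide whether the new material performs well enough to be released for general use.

Molar ascorbate causes trouble with cationic emitters, which it can dissolve, probably by replacing the anions that hold their aggregates together. Those dyes need a charge-diffuse anion such as iodide added deliberately. Our dye carries carboxylic acids and assembles in acidic media, as its turbidity and glow in the assay mixture show. Use the ordinary procedure without extra salt.

1. Prepare fresh donor solution and check its pH. Ascorbate oxidises on standing, and pH affects both the dye's protonation and the reaction rate.
2. Set up three vials of the new batch and three of the reference, with equal dye mass and liquid volume. Separate preparations reveal how much variation comes from handling.
3. Add the same amount of platinum from a single stock, and mix every vial in the same way at room temperature. This keeps cocatalyst supply and particle preparation from being mistaken for batch differences.
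4. Include one vial without dye and one complete vial wrapped in foil. These show whether any signal arises without the photocatalyst or without light.
5. Seal the vials and purge each with nitrogen for the same time. Oxygen competes for electrons and delays hydrogen production.
6. Stir under white light at 100 mW/cm², alternating new and reference vials across the holder. Stirring prevents settling, and alternating positions spreads any unevenness in the beam.
7. Sample the headspace hourly for four hours and convert peak areas with a current gas calibration. A time course exposes leaks or induction periods that a single reading would hide.
8. Fit the linear part of each curve and divide the slope by dye mass, so that rates are directly comparable. Report the ratio of new to reference rates with its uncertainty.
9. Release the batch if the ratio meets the acceptance range set beforehand. Otherwise, check its purity and repeat the assay, since residual synthetic impurities can alter the rate.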